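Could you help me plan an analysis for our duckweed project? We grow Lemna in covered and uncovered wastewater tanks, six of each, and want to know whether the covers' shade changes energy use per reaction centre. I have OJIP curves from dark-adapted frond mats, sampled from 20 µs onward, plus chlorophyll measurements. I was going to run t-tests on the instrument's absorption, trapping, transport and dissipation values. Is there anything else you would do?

Your curves record photosystem II centres closing, and the instrument converts their initial slope into fluxes as though each centre worked alone. Connected centres share excitation, which delays fluorescence and makes all four fluxes read low. Shade can change that sharing enough to produce a difference or invert one, so I would add a correction.

For every mat, take F50, F100 and F300 at those microsecond times, FJ at 2 ms, and the highest value, Fm. Then work through these equations:

VJ = (FJ − F50)/(Fm − F50)
W = (F100 − F50)/(FJ − F50)
WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
C = (WE − W)/[VJ × W × (1 − WE)]

A sigmoidal start puts W below WE. Look again at any curve giving negative or very large C.

Set the flux calculation's origin to F50 and multiply each mat's fluxes by its 1 + C. Only then average within tanks, and run your tests on both adjusted and original values. Similar C across treatments means little will change. If your conclusion shifts, describe it as dependent on the connectivity model. The supporting evidence is slim and comes from land plants, so see which version fits your chlorophyll data and, if obtainable, CO₂ fixation per absorbed photon.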